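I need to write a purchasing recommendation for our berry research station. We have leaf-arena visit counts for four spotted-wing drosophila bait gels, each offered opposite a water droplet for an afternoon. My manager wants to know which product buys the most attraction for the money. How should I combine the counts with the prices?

The usual calculation divides price by visits gained over water, but that can reward a product merely for being a gel. Flies may visit and linger on foodless agar far more than on water, sometimes about as much as on bait. Before costing anything, pair each product directly with an equal volume of plain agar that stays raised all afternoon. Run agar against water separately to measure the blank's own appeal. Set prices beside bait-to-agar ratios and their confidence intervals, marking added attraction as unproven wherever the interval includes one.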